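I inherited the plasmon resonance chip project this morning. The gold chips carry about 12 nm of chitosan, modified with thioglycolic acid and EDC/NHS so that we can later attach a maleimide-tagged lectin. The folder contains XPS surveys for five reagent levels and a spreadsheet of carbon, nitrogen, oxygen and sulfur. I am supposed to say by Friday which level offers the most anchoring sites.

I could sort by sulfur, but where is the gold column? Nothing holds this chitosan down except adsorption, and surplus thioglycolic acid could displace it and bind the metal. A stripped chip would then top my ranking.

So I will requantify with Au 4f and get dry thicknesses by ellipsometry, including chips given only buffer or only EDC/NHS. I must also check that the mixtures were around pH 6.5, or acid could explain any loss. Anything thinner than the buffer chip is out, particularly if its gold is up.

I need detailed S 2p scans too. Gold-bound sulfur at 162 eV rules a chip out, but its absence will not rescue a thinned one, because that peak shows up late. Subtracting it would not help either, as I could not say what the remainder was attached to.

For the survivors, I will multiply sulfur by its 164 eV share and recommend the lowest level on the plateau. That share includes disulfide, so it may overstate usable anchors. Then I will remeasure after a soak in running buffer.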